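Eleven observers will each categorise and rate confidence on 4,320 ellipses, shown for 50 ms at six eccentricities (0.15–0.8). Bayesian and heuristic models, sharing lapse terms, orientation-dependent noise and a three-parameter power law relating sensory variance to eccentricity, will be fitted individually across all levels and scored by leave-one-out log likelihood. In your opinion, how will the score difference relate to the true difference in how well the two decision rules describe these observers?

I'll follow a trial through. An ellipse becomes a noisy orientation estimate, the decision rule turns that into a category and confidence rating, and the model assigns that response a probability. Lapses and orientation-dependent noise are handled alike in both models, so the remaining place for distortion is the conversion of eccentricity into variance.

Could the power law handicap one rule? It could, because Bayesian criteria are tied to the noise estimates, whereas flexible heuristic criteria might absorb an error in them. But three parameters are describing just six values that should fall smoothly as the ellipse elongates. Reversing a clear result would take a substantial kink or plateau that the curve cannot follow, and that also hurts one model much more. I expect small residuals, mostly costing both models similarly.

At the final step, could extra flexibility win unfairly? Leave-one-out scoring charges for overfitting, and 4,320 trials per observer should constrain these fits well.

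I therefore expect the score difference to track the true difference in descriptive quality, in both sign and approximate size. Freeing the six noise levels would probably shift the scores modestly and preserve the ranking, unless the models were nearly tied.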